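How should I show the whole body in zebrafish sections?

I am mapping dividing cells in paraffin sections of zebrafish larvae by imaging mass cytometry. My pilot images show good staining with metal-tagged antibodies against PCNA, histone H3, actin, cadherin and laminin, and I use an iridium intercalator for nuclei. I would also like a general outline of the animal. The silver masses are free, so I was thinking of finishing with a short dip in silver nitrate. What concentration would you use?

I would skip the dip. Silver nitrate applied after iridium can leave flakes containing both metals, even at 10 µM for five minutes. Free masses cannot protect you, because the metals are physically in the same deposit. Flakes could pass for nuclei and distort your fraction of dividing cells, and hiding the silver image leaves them in the iridium image.

After the antibodies, wash twice in Tris-buffered saline, give the intercalator ten minutes, and wash in the buffer for five. Dip in doubly distilled water and dry overnight at room temperature.

Your actin, cadherin and laminin can draw the larva, provided they cover it between them. Rescale each as (intensity − low)/(high − low), taking its 0.5th and 99.5th percentiles as low and high. Clip to the range zero to one, average them, and segment using that image plus the nuclei. Confirm that iridium follows H3.

This is a bench observation, and its severity in fish is uncertain. To find out, compare spare sections given each stain alone and both, looking for shared flakes and altered nuclei.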